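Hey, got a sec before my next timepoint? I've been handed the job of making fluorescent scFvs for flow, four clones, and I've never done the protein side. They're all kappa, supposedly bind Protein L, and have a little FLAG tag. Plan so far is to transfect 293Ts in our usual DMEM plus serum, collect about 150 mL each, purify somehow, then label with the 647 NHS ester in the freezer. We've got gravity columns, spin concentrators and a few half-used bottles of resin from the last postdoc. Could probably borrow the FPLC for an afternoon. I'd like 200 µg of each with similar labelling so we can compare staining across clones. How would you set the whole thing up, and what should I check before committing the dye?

I'd use Protein L by gravity, desalt, then label all four side by side. Pilot one well per clone first, checking supernatant and Protein L flowthrough by anti-FLAG blot, because not all kappa families bind. Anti-FLAG resin is your fallback.

- Check that the constructs have signal peptides. Transfect five or six 15 cm dishes each at 70 to 80% confluence, using about 20 µg DNA and 60 µg PEI per dish. Harvest after four to five days, spin and filter. Aim for 400 µg purified to cover losses, scaling up weak expressers.
- Use 0.5 mL Protein L resin per clone, in separate columns, and buy fresh if the old stock dried out or has an unknown history. Some bovine IgG can carry over on Protein L, so use fetal serum, which contains far less than adult serum. Load slowly and wash with at least 20 column volumes of PBS, until A280 reaches baseline.
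- Elute with 0.1 M glycine, pH 2.7, into a tenth volume of 1 M Tris, pH 8.5. Desalt thoroughly into PBS, ideally twice, since both glycine and Tris consume the dye. Concentrate to 1 mg/mL with a 10 kDa cutoff.

Before labelling, look for at least 90% purity on reducing and nonreducing gels, with a band near 28 kDa and little albumin (66 kDa reduced) or IgG (150 kDa nonreduced), both of which would also take up dye. If IgG shows up, pass the prep over Protein G and keep the flowthrough, since your scFvs have no Fc. Confirm binding on positive and negative cells using anti-FLAG. Spend your FPLC afternoon on Superdex 75, since dimers can make a clone look deceptively good.

Add a tenth volume of 1 M bicarbonate, pH 8.3, and trial 20 µg portions with threefold and sixfold molar dye, freshly dissolved in dry DMSO. Give them an hour in the dark, then desalt. Measure A280 and A650, aiming for one to two dyes per scFv, and recheck binding before scaling up.

For ranking clones, also titrate unlabelled material with fluorescent anti-FLAG, because labelling a binding-site lysine can unfairly penalise one clone.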